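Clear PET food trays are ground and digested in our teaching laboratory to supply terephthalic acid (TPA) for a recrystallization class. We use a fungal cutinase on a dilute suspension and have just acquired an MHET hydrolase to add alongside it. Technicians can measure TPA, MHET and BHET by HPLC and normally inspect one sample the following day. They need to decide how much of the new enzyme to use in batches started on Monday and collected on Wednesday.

1. Fix cutinase and solids, adding 0, 1/6, 1/3, 1/2 or 1 mole of MHET hydrolase per mole of cutinase. Even small additions can slow digestion.
2. Sample every 12 hours through Wednesday, because relief from MHET inhibition comes late.
3. Calculate conversion as 192.2 g/mol × summed product moles ÷ starting PET mass, since purity conceals slowing.
4. Choose against Wednesday's cutinase-only control. Tuesday's conversion may fall with dose although an intermediate dose eventually wins.
5. Confirm with another series, as laboratories report mixed outcomes.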